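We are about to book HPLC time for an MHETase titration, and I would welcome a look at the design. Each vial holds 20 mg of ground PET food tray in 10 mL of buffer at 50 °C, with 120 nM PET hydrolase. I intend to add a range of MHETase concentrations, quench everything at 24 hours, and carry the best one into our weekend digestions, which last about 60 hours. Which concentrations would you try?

Try 0, 20, 40, 60 and 120 nM, but the more important change is when you sample. A 24-hour ranking may be wrong for a 60-hour digestion. Free MHETase can impede the PET hydrolase straight away, even at your lowest dose, while the reward for removing inhibitory MHET develops slowly. You could see conversion decline across the series on the first day, with an intermediate concentration pulling ahead only at about 48 hours.

1. Take aliquots at 12, 24, 36, 48 and 60 hours, and quantify TPA, MHET and BHET.
2. Add their molar concentrations and multiply by 0.010 L and 192.2 g/mol. Divide by 0.020 g to get conversion.
3. Express each conversion relative to the zero-MHETase vial at that time. Anything under one is a net penalty.
4. Record TPA's share of the products separately, because it can improve while digestion slows.
5. Choose from the 60-hour results, then repeat the titration independently.

Other groups' experience is inconsistent, so let your own curves establish whether and when the mixtures overtake the control.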